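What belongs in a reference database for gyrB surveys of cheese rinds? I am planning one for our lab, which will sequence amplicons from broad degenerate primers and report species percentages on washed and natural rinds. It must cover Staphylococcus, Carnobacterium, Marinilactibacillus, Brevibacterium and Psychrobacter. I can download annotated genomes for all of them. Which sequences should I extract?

Most people would extract only gyrB, but those primers also amplify its lookalike parE in Firmicutes. For Carnobacterium, parE may be most of the product, so omitting it could cut counts severalfold while sparing Brevibacterium.

Extract both genes and label them by gene and species. Report each species' summed reads, unhalved, over the two-gene total. Whether that beats gyrB alone on rinds is something to check with a mock community, watching for parE-rich taxa that stay low. Build the two-gene database and make summing the default unless the mock favours gyrB alone.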